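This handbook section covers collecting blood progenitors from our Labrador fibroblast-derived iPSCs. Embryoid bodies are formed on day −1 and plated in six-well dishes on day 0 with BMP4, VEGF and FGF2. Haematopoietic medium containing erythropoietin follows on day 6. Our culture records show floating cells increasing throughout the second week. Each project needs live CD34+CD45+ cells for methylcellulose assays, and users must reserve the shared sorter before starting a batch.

1. Reserve the sorter for day 7. Double positives emerge around the cytokine change and can be lost by day 9. The crowded supernatant of the second week becomes largely erythroid.
2. Start batches on three consecutive days so that they reach days 6, 7 and 8 together. Wider spacing could skip the brief window.
3. Before relying on a new clone, stain floating and attached cells separately each day on days 5–9, because the timing has little evidence across lines. Compare days by multiplying viable cells per well by the double-positive fraction.
4. Return floating cells to the well when feeding on day 6, and combine them with the gently dissociated layer at harvest. The best fraction is unknown, so this is a precaution.
5. Gate live CD34+CD45+ singlets, since either marker alone includes other cell types.
6. Increase the number of wells when you need more material, because longer culture loses the target.
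7. Score colonies after 14 days. Expect mostly small erythroid colonies, and record the sorted cells as primitive-like progenitors.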